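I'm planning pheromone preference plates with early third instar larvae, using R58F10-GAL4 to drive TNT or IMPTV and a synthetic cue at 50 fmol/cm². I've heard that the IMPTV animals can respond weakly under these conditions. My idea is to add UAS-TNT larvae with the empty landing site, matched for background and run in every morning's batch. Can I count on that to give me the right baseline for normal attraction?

Yes. Those larvae express neither toxin, and they are the right measure of normal attraction. With this driver and dose, IMPTV larvae fall between non-expressing and TNT larvae, so using them alone understates the baseline and the total deficit. Your extra cross fixes the reference without needing to settle whether the protein, driver, insertion or background is to blame. Keep IMPTV, because it shows how much of the loss occurs without cleavage. Run all three, report baseline minus TNT as the total deficit, and treat IMPTV minus TNT as the conservative silencing effect.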